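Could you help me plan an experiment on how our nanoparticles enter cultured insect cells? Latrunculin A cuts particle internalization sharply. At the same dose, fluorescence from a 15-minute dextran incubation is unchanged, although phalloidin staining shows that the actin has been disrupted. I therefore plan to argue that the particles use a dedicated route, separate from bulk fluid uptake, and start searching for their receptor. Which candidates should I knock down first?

Hold off on the receptor search, because your dextran result does not yet show that fluid entry is spared. Some insect cells expel roughly 40% of loaded dextran within five minutes, and Latrunculin A can slow both exit and entry. Better retention can then conceal a halving of uptake, even with fully disrupted actin.

First, pulse individually timed dishes with 1–2 mg/mL dextran for 1 minute. Add 3-, 5- and 10-minute pulses, keeping total drug exposure at 30 minutes. If the signal is dim, improve detection instead of extending the pulse.

Second, load untreated cells for 2 hours, wash, and chase in drug or vehicle, sampling densely over the first 5 minutes. Take the initial fractional loss per minute as k, and keep your entry pulse below 0.2/k. Evidence for these timings is limited, so check that early control uptake is linear.

An early deficit that fades, together with slower efflux, means that fluid entry is inhibited too, and your particles could be traveling with it. If 1-minute uptake is unaffected, a separate route becomes worth pursuing.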